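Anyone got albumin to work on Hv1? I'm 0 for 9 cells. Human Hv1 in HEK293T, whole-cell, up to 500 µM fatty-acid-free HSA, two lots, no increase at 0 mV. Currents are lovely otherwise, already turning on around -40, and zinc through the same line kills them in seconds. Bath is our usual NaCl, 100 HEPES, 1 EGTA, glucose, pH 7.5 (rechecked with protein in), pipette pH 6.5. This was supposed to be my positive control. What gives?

My best bet is the EGTA. In HEK293T cells, 1 mM external EGTA or EDTA alone shifts Hv1 activation roughly 40 mV negative, leaving albumin little or nothing to add. Opening at -40 mV fits that, though it doesn't prove it.

Make the bath without EGTA, keeping any in the pipette. On one cell, apply HSA, wash, then 1 mM EGTA, then EGTA plus HSA, all at matched pH. If each boosts the current alone and HSA adds nothing on top of EGTA, your bath was masking the response. That doesn't mean albumin just removes inhibitory zinc. It can also bind the channel and favor the activated voltage sensor, and how chelators shift gating is unsettled. If neither works, your salts may be clean. Repeating with 1 µM zinc in the EGTA-free bath checks that, but only demonstrates scavenging.

Next, 0 mV may be too far up your activation curve, especially if large currents are depleting protons. Check any existing families for faster opening or slower tails, then test at -40 to -20 mV in modestly expressing cells. Bad protein comes last after two lots, but try another supplier if both tests fail.

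For another positive control, raise bath pH to 8.0, which should shift activation about 20 mV negative, or try 10 to 20 µM fresh arachidonic acid without albumin. Screen your real candidates without bath chelator too, then separate binding from zinc scavenging with the less zinc-sensitive H140A mutant and a binding assay such as FRET.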